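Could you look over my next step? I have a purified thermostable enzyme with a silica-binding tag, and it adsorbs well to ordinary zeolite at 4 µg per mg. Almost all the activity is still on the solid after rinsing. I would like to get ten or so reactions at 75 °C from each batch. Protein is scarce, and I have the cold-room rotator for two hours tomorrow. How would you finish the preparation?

Most people would reach for about 0.5% glutaraldehyde, hoping to spare the enzyme. In your short, cold session, that risks leaving roughly half of it free to come off later. The tag binds reversibly and the zeolite has no amines to react with, so lasting attachment requires extensive linking among the proteins themselves. If you can afford just one batch, make it at 10%.

1. Prepare 5 mg portions at your present loading, which is 20 µg each, and rinse them in 50 mM phosphate at pH 6. Reserve some material as an uncrosslinked control.
2. Working in a hood, combine 40 µL of 25% glutaraldehyde with 60 µL of that buffer and suspend one portion in it. For another stock, multiply the final volume by the desired percentage and divide by the stock percentage.
3. Give it 1.5 hours on the rotator at 4 °C. Clear the reagent with three buffer changes of 500 µL.
4. Extract a sample three times, for five minutes each, with room-temperature 1 M betaine at pH 6. Do likewise with the control, which ought to shed its enzyme. This check is essential, since even unlinked protein stays put in phosphate.
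5. Compare the activity you began with against that in the extracts and on the solid. If it turns up in the extracts, strengthen the crosslinking. If the combined recovery drops, suspect inactivation or poor substrate access.
6. Cycle both preparations at 75 °C with the substrate you really intend to use. The control may lead for a good many cycles, which matters if you need only ten.

The powder will probably aggregate, making it easier to collect but possibly slower to react. Also, experience with this dose is confined to a few robust glycosidases. Once you have more protein, cover the range from 0.5% to 10% and keep the weakest treatment that blocks elution with good activity. Repeat that exercise if you raise the time, temperature or pH.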